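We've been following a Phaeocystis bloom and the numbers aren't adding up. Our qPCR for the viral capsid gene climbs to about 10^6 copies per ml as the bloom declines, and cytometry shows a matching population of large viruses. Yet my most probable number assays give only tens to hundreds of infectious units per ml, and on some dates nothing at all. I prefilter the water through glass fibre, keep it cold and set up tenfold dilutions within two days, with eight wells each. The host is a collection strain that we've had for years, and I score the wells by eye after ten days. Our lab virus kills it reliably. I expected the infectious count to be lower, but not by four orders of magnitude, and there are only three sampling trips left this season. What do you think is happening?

Most likely your collection strain is a poor host for the viruses in this bloom. Phaeocystis viruses can be very strain specific, and qPCR counts particles whatever they infect. Your lab virus only shows that the assay works for that virus.

Three other things could widen the gap:

- Glass fibre can retain large viruses, and storage costs infectivity. Compare qPCR before and after filtering, and set up on the day with unfiltered or gently centrifuged water.
- Scoring by eye at ten days misses slow or partial lysis. Read chlorophyll fluorescence for up to three weeks, using exponentially growing hosts, ideally single cells because colonies can be protected.
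- Many particles may be inactivated, especially by sunlight, though I doubt that alone explains four orders of magnitude.

On the next trip, run the same water on several strains of the bloom species, crossing that with old and new handling. Spike one portion with lab virus to measure recovery. Good recovery with much higher counts on another strain would confirm host mismatch. Check endpoint wells by qPCR or passage, since unfiltered water brings grazers.

Start isolating local Phaeocystis now, as clones take weeks, and keep bloom water dark at 4 °C to enrich viruses on them later. If no better host turns up, report your counts as infectious units on that strain, alongside total abundance.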